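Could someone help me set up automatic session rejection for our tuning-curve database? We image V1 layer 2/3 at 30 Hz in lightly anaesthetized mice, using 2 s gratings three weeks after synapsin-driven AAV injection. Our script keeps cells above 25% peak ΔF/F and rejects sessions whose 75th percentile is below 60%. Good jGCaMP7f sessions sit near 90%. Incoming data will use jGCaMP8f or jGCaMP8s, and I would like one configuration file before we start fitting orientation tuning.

**Best answer:** Give each indicator its own settings, or you will reject most healthy jGCaMP8f sessions while passing poor jGCaMP8s ones. In your conditions, grating peaks relative to jGCaMP7f are about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

All three have larger single-spike responses, so that specification will mislead you. Sampling every 33 ms misses brief peaks, and faster decay and greater linearity probably reduce build-up during spike trains. I would proceed as follows.

1. Standardize the score. Subtract 0.7 times the neuropil, then compute (F − F0)/F0 with F0 averaged over the 0.7 s before the stimulus. Use each cell's peak at its preferred grating, five trials and consistent cell inclusion.

2. Multiply your benchmark by the indicator ratio. Your 90% becomes about 35% for jGCaMP8f and 170% for jGCaMP8s. Lowering the rejection line from 60% to 50% would still discard typical good jGCaMP8f sessions.

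3. Replace the 25% cell floor with a one-way ANOVA at P < 0.01 for a stimulus-evoked increase. Otherwise your jGCaMP8f tuning curves will represent only the strongest responders. If you also fit decays, require the trial-averaged peak to exceed baseline by four standard deviations.

4. Set rejection limits from per-animal scores of healthy controls for each indicator. Support for the ratios is limited, and they say nothing about variation between mice. Any rule on responsive fraction also needs separate norms, because jGCaMP8s and jGCaMP8m reveal more responders than jGCaMP8f or jGCaMP7f.

5. Check how much sampling costs you. Record a narrower field at about 120 Hz, retain every fourth frame and compare amplitudes. Do the same with blank periods, since noise raises maxima too. Faster scanning may recover only part of the difference.

Store the acquisition conditions with each setting. Remeasure the ratios before accepting different frame rates, stimuli, cell types, expression methods, awake recordings or time-averaged scores.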